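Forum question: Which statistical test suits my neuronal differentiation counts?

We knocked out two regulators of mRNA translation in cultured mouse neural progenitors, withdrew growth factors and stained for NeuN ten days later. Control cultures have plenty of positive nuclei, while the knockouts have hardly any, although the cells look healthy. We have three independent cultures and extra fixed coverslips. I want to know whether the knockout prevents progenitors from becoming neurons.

Best answer: Before choosing a test, establish that NeuN still reports neuronal identity in your knockout. Cells deprived of RNA regulators may change state yet fail to display the usual marker, and no statistical test on NeuN counts can distinguish that from a true block.

This happens in the worm germ line. In gld-1 gls-1 animals, the meiotic marker HIM-3 is undetectable, although crescent-shaped nuclei, declining nucleoplasmic REC-8 and phosphorylated SUN-1 show that meiosis begins. The mechanism is unknown, and one worm genotype cannot predict what your cultures will do.

Use the extra coverslips to ask three questions. Has the progenitor marker SOX2 dropped? Have the cells grown long, thin neurites? Do they express an independent neuronal marker, such as MAP2? Process control cultures alongside, and confirm antibody access with a general nuclear antigen.

Count cells meeting all three criteria as having begun neuronal differentiation, whatever NeuN shows. Persistent SOX2 with neither neurites nor neuronal markers supports a block. Then compare those fractions, treating each culture as one replicate and naming the markers. A positive score does not establish maturity.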